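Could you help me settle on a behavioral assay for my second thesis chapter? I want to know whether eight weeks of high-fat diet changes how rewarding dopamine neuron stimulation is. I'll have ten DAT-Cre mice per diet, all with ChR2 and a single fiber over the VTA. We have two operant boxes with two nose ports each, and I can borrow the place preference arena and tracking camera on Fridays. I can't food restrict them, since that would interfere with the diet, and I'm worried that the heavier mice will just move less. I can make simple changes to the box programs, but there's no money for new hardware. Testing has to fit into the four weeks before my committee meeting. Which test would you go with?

I'd use nose-poke self-stimulation with a frequency sweep, and compare the frequency that supports half of each mouse's maximum rate. Sluggishness mainly lowers the maximum, while a change in reward shifts the curve sideways. It needs no food restriction.

Spend week one training on FR1 for a 0.5 second, 40 Hz train, with 5 ms pulses at about 10 mW and the other port inactive. In week two, introduce four-minute blocks at 50, 40, 30, 20, 15, 10, 5 and 0 Hz, each starting with a few free trains. Collect four or five stable curves in week three, discarding each block's first minute, and keep week four spare. Twenty mice will take about seven hours daily, so balance the diets across boxes and times.

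Report threshold and maximum rate separately. Check power daily and placement afterward, since both shift thresholds and ten per group will only detect a fairly large effect. If the program can't change frequency, vary train length at 25 Hz. In that case, add a lockout of about 1 s after each train ends, since even short trains can otherwise sustain near-maximal rates. The useful wait varies between setups, so check in a few mice that it separates the trains without stopping responding.

If heavy mice poke too little for curve fitting, offer a fixed train in one port and a variable one in the other. Choice depends little on activity, though it can miss a diet effect that devalues both trains equally. I'd skip place preference, since it depends on locomotion and four Fridays allow few stimulation levels.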